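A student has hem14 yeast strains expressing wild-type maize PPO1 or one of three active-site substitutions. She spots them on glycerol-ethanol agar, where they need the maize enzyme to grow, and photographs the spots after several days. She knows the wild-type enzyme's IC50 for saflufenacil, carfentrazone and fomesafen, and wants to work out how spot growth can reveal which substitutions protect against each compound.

A spot grows whenever enough PPO remains active. That happens if the enzyme resists inhibition or if too little inhibitor reaches it. Growth therefore indicates resistance only where wild type fails.

An IC50 describes half inhibition of an exposed enzyme. On a plate, the compound must also enter cells, persist and inhibit enough enzyme to halt division. Dosing near the IC50 thus falls short, often by several hundredfold.

Entry of weak acids probably favors the neutral form. Since the ratio of charged to neutral molecules is 10^(pH − pKa), the neutral fraction is 1/(1 + 10^(pH − pKa)). For saflufenacil (pKa 4.4), 500 µM supplies about 480 µM neutral compound at pH 3, but only 12 µM at pH 6.

This model is incomplete, since carfentrazone works better at pH 6 and fomesafen may work at neither pH. She must therefore calibrate each compound on wild type, using twofold steps at both values. Tentative centers are 500 µM saflufenacil and 100 µM carfentrazone. Where wild type nearly stops, she can score variants against pH- and solvent-matched controls. Otherwise, she needs enzyme or plant assays.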